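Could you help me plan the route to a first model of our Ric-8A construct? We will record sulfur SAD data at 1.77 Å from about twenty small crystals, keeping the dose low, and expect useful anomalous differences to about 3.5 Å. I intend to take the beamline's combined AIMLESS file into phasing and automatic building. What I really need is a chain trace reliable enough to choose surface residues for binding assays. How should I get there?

Your trace depends on finding the sulfurs, so change the merge first. With weak Ric-8A data, near-default AIMLESS loses the anomalous signal and leaves almost no correct sites, whereas phenix.scale_and_merge recovers around 90% from the same measurements. Ask the beamline for every unmerged sweep and give them all to that program, including those with anomalous correlations near zero. Do this before dropping crystals or booking more time. Then locate the sulfurs with SHELXC/D, confirm them by density modification, and build into that map, using the sites to anchor cysteines and methionines.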